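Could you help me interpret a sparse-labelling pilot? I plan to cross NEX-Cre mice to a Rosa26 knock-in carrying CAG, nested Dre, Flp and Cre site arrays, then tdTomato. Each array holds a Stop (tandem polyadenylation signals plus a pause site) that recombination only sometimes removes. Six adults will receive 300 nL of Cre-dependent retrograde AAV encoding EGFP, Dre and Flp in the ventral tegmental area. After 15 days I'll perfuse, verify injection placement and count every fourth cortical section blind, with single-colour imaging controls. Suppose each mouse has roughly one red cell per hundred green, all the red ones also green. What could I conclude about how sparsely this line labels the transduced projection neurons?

Let's start with what each colour requires. Green needs virus plus Cre, while red also needs all three Stops removed. If each array independently opens about one time in five, we get roughly 1 in 125, so your ratio is plausible, although it cannot tell us the individual probabilities.

Could cryptic splicing skip the Stops and give us red without recombination? CAG is strong, so we should consider it. But every cortical cell carries the reporter, and NEX-Cre acts throughout the pyramidal population, whereas green cells are probably a few percent at most of those in the sampled cortex. Even one leaky cell per ten thousand would give us red-only cells in numbers comparable to the double positives. We see none. Leak after partial recombination could be confined to green cells, but it should produce a sizeable dim population instead of rare bright cells. Splicing is therefore an unlikely explanation.

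Next we compare the clocks. Cre has been available since embryonic life, but Dre and Flp must wait roughly one to two weeks for retrograde transport and viral expression. Recombination and tdTomato accumulation then take a few more days, while EGFP can appear without those steps. At day 15, some weakly transduced cells may be green but not yet red. That could modestly lower our ratio, but hiding tenfold denser labelling would require nine in ten eventual red cells to be lagging, which is unlikely with well-established green expression.

We can conclude that the line labels roughly 1% of detectably transduced, Cre-positive cortical neurons projecting to the injected region, at this dose and 15 days, and that labelling depends on the virus. If we count roughly 500 to 1,000 green cells per mouse, six mice give 30 to 60 red cells, supporting a range of about 0.7 to 1.4%. We would need a later time point only to call that the final plateau.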